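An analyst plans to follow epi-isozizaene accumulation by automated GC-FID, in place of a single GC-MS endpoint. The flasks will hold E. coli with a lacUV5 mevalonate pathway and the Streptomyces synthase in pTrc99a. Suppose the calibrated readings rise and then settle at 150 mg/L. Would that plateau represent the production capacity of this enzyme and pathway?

The pairing of pTrc99a with a lacUV5 pathway is what matters here. Any calibrated detector reports accumulated product, which depends on both precursor supply and the amount of working synthase. The expression system can alter both, so the plateau describes only this strain. A T7 package yields about threefold more epi-isozizaene, probably because trc supplies too little synthase. It follows that capacity must be judged by changing that system. Run the gene in pBbE7a against the trc construct, both in DH1(DE3) with the same pathway plasmid, and work from the higher 72-hour titre.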